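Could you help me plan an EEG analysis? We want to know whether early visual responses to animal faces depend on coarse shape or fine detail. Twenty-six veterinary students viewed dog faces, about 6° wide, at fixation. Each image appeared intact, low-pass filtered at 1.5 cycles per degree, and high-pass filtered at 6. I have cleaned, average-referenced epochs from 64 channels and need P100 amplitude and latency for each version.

Scalp voltage sums overlapping responses, and fine detail evokes an early occipital negativity that can coincide with the P100. This probably explains why small, central high-pass faces can produce a negative peak at O1, Oz and O2. Pooling those customary sites with lateral ones would cancel part of one condition's P100. Reports for human faces are mixed, so check what your dog faces do.

1. Plan on PO7 and PO8 for all three versions.
2. Plot each version's grand average at all five electrodes, with scalp maps near 100 ms. A collapsed average can conceal a reversal. Keep only sites that peak positively for every version.
3. Set one window containing all the peaks, starting with 60 to 140 ms and ending later if necessary.
4. Record each student's highest local maximum per version and electrode. Flag absent peaks and confirm that each pick precedes the N170.
5. Analyze amplitude and latency by filter and hemisphere.

Labs disagree on whether the high-pass P100 is earlier or later, and smaller or larger, so accept any order.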